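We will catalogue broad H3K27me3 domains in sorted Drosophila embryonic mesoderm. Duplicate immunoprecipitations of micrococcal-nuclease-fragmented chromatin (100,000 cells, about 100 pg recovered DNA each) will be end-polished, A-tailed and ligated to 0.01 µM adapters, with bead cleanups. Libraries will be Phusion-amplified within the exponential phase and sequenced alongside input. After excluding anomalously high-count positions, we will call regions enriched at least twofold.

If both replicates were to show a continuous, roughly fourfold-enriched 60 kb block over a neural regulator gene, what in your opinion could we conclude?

ChIP sequencing detects a broad domain by counting fragments from many neighbouring nucleosomes. Although 100 pg sounds scant, it is roughly 600 million nucleosome-sized fragments. Even if only 1% survived ligation and cleanup, an average 60 kb stretch of the small fly genome would retain roughly 2,000 independent molecules, so sampling noise would be a few percent.

Could losses or amplification bias still create the block? Random dropout and PCR jackpots produce gaps and spikes that differ between libraries, and you exclude the extreme positions. Sequence-dependent bias can recur, but it is limited by stopping in the exponential phase and largely shared with input. Neither plausibly raises some 300 consecutive nucleosomes fourfold in both replicates.

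You could conclude that this gene lies in a genuine, broad H3K27me3 domain in the sorted mesoderm population. It comfortably exceeds your twofold threshold and belongs in the catalogue, and it is consistent with Polycomb repression of a neural regulator outside its own lineage.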